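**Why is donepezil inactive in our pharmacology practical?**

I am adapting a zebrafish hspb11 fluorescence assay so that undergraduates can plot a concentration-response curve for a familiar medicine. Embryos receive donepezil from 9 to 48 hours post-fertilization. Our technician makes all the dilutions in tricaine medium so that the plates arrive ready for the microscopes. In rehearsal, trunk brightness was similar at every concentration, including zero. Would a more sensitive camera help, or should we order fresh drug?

**Best answer:** Change the medium before buying anything. Donepezil inhibits acetylcholinesterase, and such inhibitors appear to activate this reporter by overstimulating muscle. Tricaine quiets the nerve activity needed for that, leaving no increase for a camera to find. Swapping the drug for an hour at 37 °C would hit the same problem, because anesthesia blocks that response too.

Make the dilutions in ordinary embryo medium. Have students look for increased twitching first and add anesthetic just before photographing the trunks, all in side view. At each concentration, they should divide average fluorescence by the vehicle average. They can then estimate where the curve crosses a cutoff above control noise, say 1.5-fold. Record deaths too, and allow the curve to turn downward at high doses. Even a good inducer may give only two- to threefold.

I cannot promise that your donepezil range will work, so rehearse with drug and vehicle, each with and without tricaine during exposure, at 20–30 embryos per condition. Only the unanesthetized drug group should brighten.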